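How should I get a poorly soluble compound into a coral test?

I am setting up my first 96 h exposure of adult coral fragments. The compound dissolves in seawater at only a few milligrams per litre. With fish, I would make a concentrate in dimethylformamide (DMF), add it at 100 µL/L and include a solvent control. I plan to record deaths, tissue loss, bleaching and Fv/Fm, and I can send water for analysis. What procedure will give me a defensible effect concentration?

Leave out the DMF and make your treatments by diluting seawater saturated with the compound. In *Montipora digitata*, a few tens of microlitres of DMF per litre can trigger ejection of the mesenterial filaments, the coral's digestive threads. All four of your endpoints can stay quiet at fifteen times your intended dose, so your solvent control could pass while its corals were stressed.

1. Stir an excess of compound with seawater in glass for at least 48 h at test temperature.
2. Allow at least an hour for settling, then collect the middle 80% with a glass pipette, leaving particles behind.
3. Treat this as your highest possible concentration. Choose dilutions from a pilot, since bleaching may start hundreds of times below lethal levels.
4. House six fragments individually per group. Include plain seawater and a positive control of 38 µg/L nominal copper, which should cause bleaching without affecting survival or Fv/Fm.
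5. Transfer fragments to fresh solutions at 48 h. Analyse new and old water, and renew more often if over 20% is lost.
6. Work out recovery as 100 × measured/nominal, and report mean measured concentrations if it falls outside 80–120%.
7. Measure each fragment's gain in greyscale brightness in standardized photographs. Scale it across the experiment as 100 × (value − minimum)/(maximum − minimum).
8. Check negative controls against the proposed limits: no deaths, at most one fragment losing tissue, starting Fv/Fm of at least 0.45 and scaled bleaching of at most 30%.
9. Draw conclusions from the lower of the bleaching EC50 and the LC50.

If you cannot avoid DMF, keep it uniform at about 6 µL/L or less. The evidence comes from one clone in one laboratory and establishes no safe dose, so compare filament ejection and deep polyp retraction in solvent and seawater controls under a stereomicroscope. If either is commoner with solvent, lower the dose and regard the results as potentially confounded.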